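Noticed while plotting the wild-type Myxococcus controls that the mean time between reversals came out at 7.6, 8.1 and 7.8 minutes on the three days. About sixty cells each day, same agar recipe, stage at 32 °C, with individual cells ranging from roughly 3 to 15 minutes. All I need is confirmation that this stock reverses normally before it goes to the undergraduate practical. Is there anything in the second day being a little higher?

No, the second day is within ordinary sampling variation, and your stock reverses normally. A mean of about 8 minutes is typical of wild type, as is a spread of 3 to 15 minutes between cells.

That range suggests a standard deviation of around 3 minutes, which with sixty cells gives a standard error of about 0.4 minutes for each day. All three means lie within 0.3 minutes of the overall 7.8, so they agree as well as you could expect. There's no need to repeat anything before handing it over.

A few things will help the practical match your controls:

- Start the class cultures from the same frozen stock, and keep your agar recipe and the 32 °C stage, since cooler cells glide more slowly.
- Have students follow isolated cells for about 30 minutes, which should show three or four reversals in a typical cell.
- Pool the class results, because a student who scores only ten cells can easily be a minute or so off the overall mean.

For the handout, you could write: "Wild-type cells reverse about every 8 minutes on average, with individual cells ranging from roughly 3 to 15 minutes." Keep one of your control movies handy for any group whose pad dries out.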